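A component labelled inactive is often merely less active, and a sensitive system can expose the difference. In bacterial CRISPR interference, guides aimed at a gene's template strand are commonly assumed to do nothing. They actually repress mildly, enough to change stress tolerance when the target is a ribosomal gene. Used as negative controls, they shift the baseline.

Consider a case from plant engineering.

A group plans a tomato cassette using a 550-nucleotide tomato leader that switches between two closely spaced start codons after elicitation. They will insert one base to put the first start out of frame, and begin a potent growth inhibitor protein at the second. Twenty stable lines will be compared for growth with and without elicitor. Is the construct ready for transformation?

Like the template-strand guide, the unelicited cassette is an unmeasured zero, and growth is the sensitive response. Any ribosomes that overlook the first start can still make inhibitor. Untreated plants might therefore be stunted, shrinking the apparent effect. For this leader, that is a suspicion to test first.

Changing controls would not cure stunting, so the junction needs work. Retain the whole leader and frameshift, strengthen the first start with an adenine-rich Kozak context, and add about 15 spacer nucleotides. In the one leader characterised, both additions are needed and induction survives. Using luciferase, compare this design with frameshift-only, context-only and spacer-only versions, under mock and elicitor treatment. Proceed with one that rests near background and still induces.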